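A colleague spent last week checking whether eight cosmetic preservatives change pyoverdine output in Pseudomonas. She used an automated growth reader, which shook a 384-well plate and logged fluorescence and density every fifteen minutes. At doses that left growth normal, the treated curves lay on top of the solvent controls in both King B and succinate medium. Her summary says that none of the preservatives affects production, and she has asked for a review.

Most people would add replicates or a third medium, but those cultures would still sit in wells. Even shaken wells can lack oxygen, which may suppress the controls and conceal strong inhibition. She should retest all eight at their highest growth-neutral screened doses, using 5 mL in 50 mL Erlenmeyer flasks at 180 rpm, beside a matched plate. With three biological replicates, she can divide treated by control fluorescence per unit density in each vessel and compare the ratios and their confidence intervals. How often wells mislead is unknown, so for now her summary should say "in microplate cultures."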